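A draft assembly is supposed to give a bacterium's gene inventory. Yet one built from short unpaired reads can leave out many transfer RNA genes, which sit in repeats too long for a read to span. Sequencing deeper doesn't bring them back.

Flex assays, meanwhile, count RNA in single cells using several probes per gene. Those probes can differ enormously in yield, perhaps through binding or target accessibility, so a gene with poor ones reads low.

My reading of both is that the tally reflects recoverability as well as presence.

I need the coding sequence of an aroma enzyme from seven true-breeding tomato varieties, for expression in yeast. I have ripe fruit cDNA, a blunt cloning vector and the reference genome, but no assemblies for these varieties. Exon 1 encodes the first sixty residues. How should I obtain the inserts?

I too will be counting after a step that may treat sequences unequally, and a larger count wouldn't undo that. My primers stand where the probes do, and a reluctant template would vanish like those repeats. I could end up characterising an enzyme that the fruit hardly makes.

True breeding doesn't guarantee one transcript. Duplicated first exons can carry different 5′ UTRs and amplify so unevenly that the primer selects the majority clone. I don't know whether this locus has any, so I'll order two non-overlapping 5′ UTR primers, one beside the start codon and one farther out. Every variety gets both, separately, with one 3′ UTR primer, and I'll read twelve clones per reaction. If they conflict, I'll sequence the locus and upstream DNA and match forms to copies before anything goes into yeast.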